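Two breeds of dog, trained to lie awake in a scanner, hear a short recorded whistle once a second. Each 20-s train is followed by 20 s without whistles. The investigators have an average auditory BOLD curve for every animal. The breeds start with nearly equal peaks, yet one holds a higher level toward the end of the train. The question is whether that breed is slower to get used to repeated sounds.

A hasty reading would credit the higher plateau to weaker adaptation, although the same curves can arise with no adaptation whatever.

Let every whistle evoke an identical response h(t). With spacing Δ and linear summation, the signal is y(t) = Σ h(t − kΔ). Early on, mainly positive lobes have arrived. Later, all phases of h overlap, giving

plateau ≈ (P − N)/Δ,

where P is the positive area and N is the undershoot area.

Take an event of height 1 for one second, then −u for three seconds. Its net area is 1 − 3u. Reducing u from 0.20 to 0.14 moves this from 0.40 to 0.58, lifting the plateau about 45% while barely moving the onset. Normalizing to onset therefore preserves the gap. When the whistles stop, however, positive lobes finish first and expose the summed negative tails. The post-block signal thus tracks the missing quantity, N, and the procedure follows.

1. Express each curve as percent change from the final 4 s of rest, provided it has leveled off.
2. Take transient, sustained, and offset averages at 4–6, 12–20, and 26–30 s from onset. These timings are human defaults, so check them on all dogs pooled.
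3. Contrast the breeds on each average and on sustained minus transient. Different transients may reflect gain.
4. Hold N roughly constant by comparing plateaus in dogs matched on offset, and also fit sustained ~ breed + transient + offset. This step matters most. A remaining gap favors an adaptation difference if confidence intervals show similar transients and offsets.
5. Convolve the model event with a single-gamma filter peaking at 5 s and then with the whistle train. Change only u to approximate each breed's offset. If the gap emerges, undershoot could account for it.

The model is qualitative, its parameters are not unique, and it has had little testing. Short trains with short rests can nearly abolish the effect, so simulate the actual timing. Real adaptation differences may coexist with it, and matching can remove them if they share a cause with the undershoot.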